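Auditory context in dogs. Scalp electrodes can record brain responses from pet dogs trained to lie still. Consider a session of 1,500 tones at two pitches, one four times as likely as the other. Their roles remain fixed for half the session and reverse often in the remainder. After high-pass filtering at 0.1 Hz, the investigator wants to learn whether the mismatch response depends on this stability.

Admit tones after only two identical predecessors in both halves, taking pitch changes as deviants and third tones of runs as standards. This yields about 120 trials per cell. The traditional five leaves about 50, which may show a mismatch yet miss its modulation, a smaller effect with roughly twice the error. Residual drift makes the extra trials especially valuable. Because the supporting evidence is human and limited, prespecify two as primary and repeat with five. A comparable but less precise estimate under five suggests insufficient power.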